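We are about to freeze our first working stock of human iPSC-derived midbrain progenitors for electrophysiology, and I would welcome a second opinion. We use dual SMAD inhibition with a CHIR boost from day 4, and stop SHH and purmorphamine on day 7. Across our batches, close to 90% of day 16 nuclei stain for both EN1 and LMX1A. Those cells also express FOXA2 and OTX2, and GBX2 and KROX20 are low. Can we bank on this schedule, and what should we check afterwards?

Yes, bank on your present schedule. Stopping purmorphamine after a week is a concern when FOXA2, LMX1A and OTX2 look good but EN1 is low or has not been counted, because those three appear before midbrain identity is complete. You already have EN1 with LMX1A in nearly nine cells out of ten. Protocols with an early WNT boost can achieve that with short Hedgehog exposure, and extending it would probably add little. Your OTX2, GBX2 and KROX20 results also argue against hindbrain identity.

1. Make the banking batch with the same timings, seeding density and reagent lots.
2. Stain a sample on day 16 and confirm that its double-positive fraction lies in your usual range, with the other markers unchanged.
3. Freeze the rest at a controlled rate, recording the cell number per vial.
4. Thaw one vial and measure viability and recovery.
5. Mature those cells, confirm that TH-positive neurons retain EN1 and FOXA2, and check that they fire action potentials.

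If that vial passes, release the stock for your recordings.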